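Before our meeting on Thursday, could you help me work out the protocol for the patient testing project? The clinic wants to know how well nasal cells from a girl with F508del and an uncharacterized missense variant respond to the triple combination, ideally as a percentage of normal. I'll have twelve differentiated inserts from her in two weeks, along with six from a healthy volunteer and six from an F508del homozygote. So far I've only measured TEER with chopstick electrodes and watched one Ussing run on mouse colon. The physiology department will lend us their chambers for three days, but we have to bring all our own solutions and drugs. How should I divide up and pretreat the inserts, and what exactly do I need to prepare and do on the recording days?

Split each donor equally between vehicle and triple combination, giving six per arm for her and three for each control. Treat basolaterally for 48 hours with 3 µM elexacaftor and 3 µM tezacaftor or matched DMSO, refreshed daily. Give ivacaftor acutely, since chronic exposure can reduce rescue. Stagger dosing, practice on spare inserts on day one, and balance groups across days two and three.

Bring about 2 L of Ringer's containing (mM) 115 NaCl, 25 NaHCO3, 2.4 K2HPO4, 0.4 KH2PO4, 1.2 CaCl2, 1.2 MgCl2 and 10 glucose, adding calcium last after gassing. Keep the phosphate and apical sodium, since without them corrected F508del current can fall relative to normal and understate her response. Confirm now that their sliders fit your inserts and that electrodes, agar bridges and 95% O2/5% CO2 are available.

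With gassed Ringer's on both sides at 37°C, zero the offset and compensate fluid resistance using a blank insert. Mount, clamp to 0 mV and equilibrate for 20 minutes. Waiting for each plateau, add 100 µM apical amiloride, 10 µM forskolin with 100 µM IBMX bilaterally, 1 µM apical ivacaftor (DMSO for vehicle inserts), 10 µM apical CFTRinh-172, then 100 µM apical ATP to check viability. Prepare 1000× aliquots in DMSO, except ATP in water.

Divide her CFTRinh-172-sensitive current per cm², treated and untreated, by the healthy vehicle mean and multiply by 100. One volunteer makes that percentage approximate, and her F508del allele should respond anyway, so rescue alone won't prove the missense variant responds.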